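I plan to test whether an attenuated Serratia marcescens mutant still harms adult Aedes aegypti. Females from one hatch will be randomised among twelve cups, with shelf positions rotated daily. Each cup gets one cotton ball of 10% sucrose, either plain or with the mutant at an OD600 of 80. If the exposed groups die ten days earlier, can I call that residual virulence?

Best answer: People will ask about cup effects, but your replication and rotation cover those. Look instead at how one source must meet every need of an animal under extra strain. Supplies that normally suffice can then fall short, and the shortage gets misdiagnosed. Fly cells overproducing Hedgehog protein, for instance, seem bad at releasing it when they're really short of the cholesterol needed to mature it.

Your exposed mosquitoes have sugar but, unlike the controls, no clean water. That makes a mutant look more harmful, though the mechanism is untested. Given water, an attenuated strain's hosts can live as long as controls.

Add a separate sterile water feeder, refreshed daily, to both groups, and retain matched cups without one. Plate six guts per group at 24 to 48 hours. If excess deaths persist with water, thirst alone is unlikely. If they vanish while gut loads hold, suspect water stress.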